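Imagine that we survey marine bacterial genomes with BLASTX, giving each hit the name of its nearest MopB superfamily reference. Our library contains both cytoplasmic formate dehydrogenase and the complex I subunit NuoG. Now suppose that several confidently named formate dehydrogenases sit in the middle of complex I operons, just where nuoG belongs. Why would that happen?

Align every hit, however confident, and look for formate dehydrogenase's metal ligand, cysteine or selenocysteine, allowing in-frame UGA as a candidate. Apparent NuoG without that ligand can take the enzyme's name even with NuoG in the library, inflating your count. We have thin evidence and no established rate.

The reason is unsettled. Perhaps the shared fold and iron-sulfur domains outweigh one missing residue, though some apparent absences may be alignment or translation errors. Here, exclude the ligand-lacking hits beside nuo genes, try broader references as a first remedy, and recount before quoting prevalence.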